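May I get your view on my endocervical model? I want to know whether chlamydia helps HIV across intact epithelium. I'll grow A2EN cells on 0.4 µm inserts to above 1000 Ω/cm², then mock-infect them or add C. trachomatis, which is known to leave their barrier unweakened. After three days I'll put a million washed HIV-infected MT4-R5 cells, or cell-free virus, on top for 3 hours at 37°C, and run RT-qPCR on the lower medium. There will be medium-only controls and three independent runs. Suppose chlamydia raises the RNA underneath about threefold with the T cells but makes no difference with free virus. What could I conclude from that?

RNA in the lower medium measures viral material that has crossed the epithelium and filter. T cells essentially cannot pass through 0.4 µm pores, so migrating cells are an unlikely source.

A million infected T cells might injure the monolayer and let virus leak through. However, mock-infected inserts receive the same cells, so leakage would explain the threefold rise only if it occurred preferentially after chlamydia. The monolayers start tight, chlamydia does not weaken them, and the unchanged passage of free virus agrees with that. Washing removes accumulated cytokines and viral proteins, and three hours is short for fresh secretion to open junctions substantially. Selective damage is therefore unlikely, and a resistance reading at the end would check it cheaply.

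The reasonable conclusion is that chlamydial infection increases passage of HIV from infected T cells across this epithelial model about threefold, without a detectable effect on cell-free virus. Enhanced T-cell contact, local virus release or transcytosis could be responsible, but the experiment does not distinguish them. Three hours is too short for new replication in the epithelium to contribute. Showing that the transferred virus is infectious would require testing the lower medium on indicator cells.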